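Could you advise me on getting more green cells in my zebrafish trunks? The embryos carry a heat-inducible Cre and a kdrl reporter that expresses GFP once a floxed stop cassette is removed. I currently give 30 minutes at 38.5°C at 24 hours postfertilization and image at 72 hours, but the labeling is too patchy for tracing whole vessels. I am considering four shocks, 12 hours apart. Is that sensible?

Adding shocks is the usual remedy, and it can backfire when they drive a normally transient specification factor such as Etv2, where repetition can abolish even a target gene's reporter. Your shocks drive Cre, however, so that problem does not arise. Cre specifies no cell fate, and excision is permanent, so each pulse gives unlabeled cells another chance while labeled cells stay labeled.

Go ahead with shocks at 24, 36, 48 and 60 hours. Include the usual unheated carriers to check leakiness and heated noncarriers to check health, then image at 72 hours.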